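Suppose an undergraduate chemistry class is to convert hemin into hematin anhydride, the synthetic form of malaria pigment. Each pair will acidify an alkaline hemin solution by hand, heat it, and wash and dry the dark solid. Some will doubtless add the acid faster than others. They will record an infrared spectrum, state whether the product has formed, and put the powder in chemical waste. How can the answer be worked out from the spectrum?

A hasty report would go wrong if it claimed that matching spectra meant matching biological activity. What the spectrum does support follows from how it arises.

Infrared bands come from bond vibrations. Converting hemin to hematin anhydride changes the bonding, which produces characteristic bands near 1660 and 1210 cm⁻¹. That bonding is present in small and large crystals alike. The bands therefore identify the compound whichever size the acid addition produces.

The same reasoning shows why they cannot certify a cell stimulus. Nanocrystals from hurried acid addition stimulate a mouse macrophage line more than an equal mass of parasite-sized synthetic crystals, yet unsized precipitates can be weaker than natural pigment. Cell work thus calls for controlled synthesis, sizing and a heme-matched comparison with natural pigment.

These powders, however, go from the spectrometer to the waste, and the only claim is that the compound formed. Crystal size does not enter that conclusion. Each pair should overlay its spectrum on that of the starting hemin and report formation if both new bands appear.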